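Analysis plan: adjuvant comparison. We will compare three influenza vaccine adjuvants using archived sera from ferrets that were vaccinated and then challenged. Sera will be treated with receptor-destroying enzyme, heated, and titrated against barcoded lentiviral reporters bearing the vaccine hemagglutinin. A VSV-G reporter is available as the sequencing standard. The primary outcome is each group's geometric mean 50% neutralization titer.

Before calculating any titer, we will establish that these sera leave the standard's infectivity unchanged. Sera from influenza-infected ferrets are reported to inhibit VSV-G lentivirus while sparing the same particle bearing the retroviral envelope RdPro. Dividing by an inhibited standard would inflate apparent infectivity and understate titers. RdPro will therefore be our first candidate, although its advantage is not established.

Three sera, one per group, will receive the full enzyme and heat treatment, which cannot be assumed to remove inhibition. We will titrate them against the candidate alone, in duplicate on one plate, starting at the assay's highest serum concentration and including no-serum wells.

The candidate passes if infectivity stays near the no-serum level at every dilution. If RdPro fails, we will test VSV-G. If both fail, we will examine cell viability and use neither for normalization.

A passing standard will be added to supply about 1% of the viral DNA recovered without serum. Each test-to-standard count ratio will be divided by its no-serum value, and only titers fitted on that basis will enter the adjuvant comparison.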